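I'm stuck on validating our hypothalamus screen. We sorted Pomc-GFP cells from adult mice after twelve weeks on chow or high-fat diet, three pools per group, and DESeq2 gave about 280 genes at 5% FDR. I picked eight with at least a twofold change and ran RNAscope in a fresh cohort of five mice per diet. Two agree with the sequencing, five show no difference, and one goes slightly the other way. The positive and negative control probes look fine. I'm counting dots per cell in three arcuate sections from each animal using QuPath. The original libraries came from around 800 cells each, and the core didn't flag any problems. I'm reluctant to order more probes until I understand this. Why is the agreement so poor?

My best bet is that many of the hits reflect differences between the sorted preparations rather than regulation within POMC neurons. With three pools of 800 cells, that can happen in libraries that pass every core QC check.

- Contamination or dissociation stress may differ by diet. High-fat feeding causes arcuate gliosis and can change what survives or sticks to sorted neurons. Check each library for Aif1, Gfap, Mbp, Rax and Agrp, then Fos, Jun and Hspa1a. If these track diet or your candidates, drop the correlated hits. Check whether sort day tracked diet too.
- The fold changes may be inflated. Selecting large changes from a small experiment favours overestimates, especially at low counts. Plot all six values per gene, apply lfcShrink, and distrust anything driven by one pool.
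- The methods may sample different cells. POMC neurons are heterogeneous, and diet could shift which ones pass a GFP gate or a Pomc probe threshold. Compare GFP intensities in the sort files, count only within POMC cells, and match rostrocaudal levels, time of day and feeding state.
- RNAscope may be missing real changes. Dots merge for abundant transcripts, so use cluster estimates or integrated intensity there. Calculate confidence intervals with the mouse as the unit, because a result whose interval includes the sequencing estimate is inconclusive. The slight reversal may well be noise.

Start with the images you already have and see where the six unconfirmed genes are expressed. Signal mainly in neighbouring cells points to contamination, which you can cross-check in HypoMap. Then plot the counts. One extreme pool points to noise, while clean separation for a gene clearly expressed in POMC neurons points to handling, sampling or quantification.

I'd only order more probes for well-expressed genes that survive those checks. If few do, use Pomc-Cre RiboTag or sorted nuclei with five or six replicates per diet to avoid warm dissociation, bearing in mind that constitutive Pomc-Cre also labels some AgRP neurons.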